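Have you ever wondered why haematologists hurry over citrate tubes? Left on a gentle mixer, the platelets in them gather into clumps, and within hours the count can fall by nearly a third. A healthy person then looks short of platelets. Collection, you see, does not fix a specimen's state, and that brings me to your proposal.

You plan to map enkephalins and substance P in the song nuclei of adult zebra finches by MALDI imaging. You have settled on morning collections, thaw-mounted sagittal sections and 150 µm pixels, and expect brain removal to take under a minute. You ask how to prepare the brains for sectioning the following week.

Your specimen also leaves the body with its machinery running, so what you hope to count can dwindle before you count it. Read intact peptides for single platelets, and fragments for clumps, though here peptidases do the damage. I suspect that a peptide-rich nucleus could look empty.

The haematologist can count immediately, but you cannot. Nor would I trust snap-freezing, which loses labile peptides in rat brain even at one minute. Heat the fresh brain at 95 °C in a conductive stabilizer, starting within a minute of decapitation, and then freeze it. In rats this improves many signals two- to sixfold, with acceptable damage at your resolution. For finches, first compare a few heated and snap-frozen brains, looking for recognizable nuclei, more intact peptide and fewer fragments.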